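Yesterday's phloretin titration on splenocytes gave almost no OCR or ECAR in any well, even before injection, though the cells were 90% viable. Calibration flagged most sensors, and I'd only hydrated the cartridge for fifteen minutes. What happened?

The cartridge was almost certainly underhydrated. The sensors need at least four hours, and the failed calibration makes the run unusable, so it tells you nothing about phloretin.

Hydrate a fresh cartridge overnight in XF Calibrant at 37°C in a humidified, non-CO2 incubator. If calibration still fails, try another lot and have the instrument checked before committing cells.

If it passes but rates stay low, check cell number and attachment, since resting splenocytes are metabolically quiet. For a 96-well plate, spin 300,000 to 500,000 per well onto Cell-Tak or poly-D-lysine at 200 g for one minute with the brake off. Look for a baseline OCR above roughly 20 pmol/min, and consider activated cells if ECAR is too low to show inhibition.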